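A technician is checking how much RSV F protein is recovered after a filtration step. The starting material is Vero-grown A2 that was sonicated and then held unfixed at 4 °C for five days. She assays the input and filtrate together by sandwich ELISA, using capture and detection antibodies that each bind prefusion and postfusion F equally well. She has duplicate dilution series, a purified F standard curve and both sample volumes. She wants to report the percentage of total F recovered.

**Question 1. Does the history of this material prevent her from answering her question?**

No. Sonication and refrigeration matter when a result depends on F being prefusion. On unfixed A2 particles, F refolds irreversibly, and little of the prefusion form survives three days at 4 °C. An experiment needing that form would require a gentle, timed harvest and either same-day use or prompt fixation within a tested formaldehyde window. Here, however, both antibodies recognize either shape, and the quantity sought is total F. A refolded molecule still counts, so the ordinary recovery calculation is appropriate.

**Question 2. How should she calculate recovery?**

She first subtracts the blank and fits the standard curve. She then selects sample dilutions that fall within its working range and checks that the duplicates agree. She reads each concentration from the curve and multiplies it by the dilution factor. If successive dilutions give consistent corrected values, she averages them for each sample.

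Next, she multiplies each concentration by the corresponding sample volume to obtain the amount of F. Percentage recovery equals 100 × (filtrate concentration × filtrate volume) ÷ (input concentration × input volume). Including the volumes matters because liquid retained in the filter carries protein with it, and any rinse dilutes the filtrate.

**Question 3. How should she interpret a low recovery?**

Provided the routine assay controls pass, she should read it as F lost during filtration, for example through adsorption to the membrane or retention of aggregates. A change of conformation would not explain it, because her antibodies detect both forms. She can repeat the filtration to estimate variability and try a low-binding membrane if the loss is unacceptable. She has no reason to obtain fresh virus or add fixative. Her report should state the recovery of total F, which is what she set out to measure.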